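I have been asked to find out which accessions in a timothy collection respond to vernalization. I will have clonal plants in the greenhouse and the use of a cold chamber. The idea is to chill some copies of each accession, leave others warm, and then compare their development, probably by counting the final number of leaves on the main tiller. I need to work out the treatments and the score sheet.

The score sheet matters most, and I have to build it around heading. Chilled winter cereals finish with fewer leaves, but most greenhouse timothy clones keep nearly the same number, even when cold almost halves the time to heading or is required for it. Counting leaves would have me calling responsive accessions unresponsive.

I will include known northern and southern accessions as references. Vegetative plants will get 2, 10, 12 or 15 weeks at 6/4 °C in 8 h days, while the controls stay at 20/15 °C in 12 h days. By starting the longest treatment first and staggering the rest, I can move everything into long days together.

Next comes about 100 days at 20/15 °C, with the lamps set to 16 h. That setting separates accessions better than 12 h, where even chilled plants fail to flower, or 20 h, which can hide a cold requirement.

I will write down each heading date and report plants that never head separately. Unchilled northern plants often make stems without heads, so I cannot take extension for flowering. Scoring main and side tillers as vegetative, elongating or generative will keep the two apart.

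I also need bench space for a repeat. At a nominal 16 h, the same accession and treatment can give no heads in one run and heads on every main tiller in another, possibly because warmth and natural light vary. Any accession that never heads gets a retest at 20 h, and that result will apply only to 20 h.

Then I will classify from heading and tiller type, stating the photoperiod each time. If only chilled plants head, I will call the accession cold-requiring. If cold advances or increases heading, I will call it facultative. I will call it unresponsive only if it heads just as quickly and completely without cold in repeated runs.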